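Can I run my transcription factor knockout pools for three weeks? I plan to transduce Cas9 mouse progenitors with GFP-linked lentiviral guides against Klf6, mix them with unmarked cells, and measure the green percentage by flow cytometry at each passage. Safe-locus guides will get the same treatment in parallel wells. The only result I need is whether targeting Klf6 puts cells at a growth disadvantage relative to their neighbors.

Yes, three weeks suits this question. Short schedules matter when the readout is gene expression from a dividing lentiviral knockout pool. With Gata3 in mouse Hoxb8-FL cells, for example, the RNA signature of days 3–5 is no longer seen from day 7. That makes day 4 the starting point for RNA work, although results aren't uniform across labs and anyone wanting a later harvest should compare both in their own cells.

Your readout is competitive fitness, so there is no RNA signature to catch. Differences in growth accumulate over many divisions, and a disadvantage sometimes emerges only after an initial burst of proliferation. Stopping on day 4 could miss the effect or even point you in the wrong direction.

Take a baseline once GFP is fully expressed. At each passage, calculate the ratio of green to unmarked cells, divide by the baseline ratio, and compare that curve with the safe-locus wells. Keep the splitting routine the same throughout, and run the competition for the whole three weeks.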